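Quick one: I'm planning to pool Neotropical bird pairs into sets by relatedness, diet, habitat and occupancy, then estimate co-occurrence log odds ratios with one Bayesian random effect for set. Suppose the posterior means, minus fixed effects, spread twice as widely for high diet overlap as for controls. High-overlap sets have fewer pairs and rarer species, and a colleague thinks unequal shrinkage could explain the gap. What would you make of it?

Your colleague is right that shrinkage won't cancel between the groups, so it helps to work out its direction. With one random effect, all sets are pulled towards the fixed-effect prediction under the same prior variance. Sets with fewer pairs and rarer species have noisier raw estimates, but they are pulled in harder. In the normal approximation, the variance of their posterior means is the true between-set variance multiplied by their reliability, which falls as information falls.

If both groups had the same true spread, your high-overlap sets should therefore look narrower. As a rough illustration, reliabilities of 0.4 for high overlap and 0.8 for controls would give a standard deviation ratio of about 0.7. To get a ratio of two from shrinkage alone, the high-overlap sets would need four times the reliability of the controls, the reverse of what you describe. Sparse data would inflate the spread of unpooled estimates, but those aren't what you're comparing.

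The other difference that might not cancel is dependence among pairs. If high-overlap sets repeatedly use the same few species, the model could overrate their information and mistake those species' quirks for set effects. However, the controls reuse species too, and larger sets have plenty of opportunity to do so. The imbalance would have to overcome the extra shrinkage and then double the spread, and nothing you've described points to one that large.

I'd read the result as greater heterogeneity in co-occurrence among high-overlap sets, with unequal shrinkage more likely to understate the gap than create it. To quantify it, fit a separate random-effect standard deviation for each diet group and report the posterior of their ratio. The wider spread means that associations vary more among birds with similar diets, although it doesn't by itself identify competition as the cause.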